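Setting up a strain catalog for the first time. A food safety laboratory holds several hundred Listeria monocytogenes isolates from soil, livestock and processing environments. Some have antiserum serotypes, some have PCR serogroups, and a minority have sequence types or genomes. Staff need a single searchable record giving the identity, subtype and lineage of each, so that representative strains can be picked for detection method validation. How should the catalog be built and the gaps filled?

Build one table with a row and permanent ID per isolate, recording source, date, freezer position and species confirmation. Keep serotype, PCR serogroup, sequence type, clonal complex and lineage in separate dropdown fields, each marked measured or inferred.

Extract types from existing genomes, then run Doumith multiplex PCR on purified isolates lacking a serogroup. Provisionally assign IIb and IVb (including 1/2b and 4b) to lineage I, IIa and IIc (including 1/2a and 1/2c) to II, and 4a and 4c to III or IV. The PCR cannot exclude III or IV (some lineage III strains carry the IIb marker, ORF2819), so confirm by sigB sequencing or MLST, starting with conflicting results and soil, livestock or produce facility isolates. Established clonal complexes normally settle lineage. Place novel singletons in a tree with references from all four lineages, trusting it over the serogroup.

Pick validation strains across lineages, serotypes and sources (typically at least 50 for inclusivity), sequence their genomes to exclude duplicates, and bank them at −80 °C.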